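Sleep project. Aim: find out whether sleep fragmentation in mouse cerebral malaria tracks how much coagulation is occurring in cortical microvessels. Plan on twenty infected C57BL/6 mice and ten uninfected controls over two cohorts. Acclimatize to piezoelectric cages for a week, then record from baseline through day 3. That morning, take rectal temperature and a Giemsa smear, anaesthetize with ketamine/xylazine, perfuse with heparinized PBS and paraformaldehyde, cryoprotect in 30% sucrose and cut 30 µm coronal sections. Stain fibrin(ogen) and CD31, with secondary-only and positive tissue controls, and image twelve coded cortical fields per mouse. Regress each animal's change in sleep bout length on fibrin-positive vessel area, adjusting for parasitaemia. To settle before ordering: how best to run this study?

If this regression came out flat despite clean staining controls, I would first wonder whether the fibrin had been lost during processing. Heparin does not dissolve established fibrin, and fixed deposits should survive sectioning. The flush comes before fixation, however, and its purpose is to empty the vessels. The plan therefore assumes that whatever has formed by day 3 is firmly attached. That is several days before cerebral disease usually appears, so there might be anchored deposits, loose material or nothing at all, and the last two would look alike in these sections.

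Reasoning takes me no further. It has been found experimentally in this model that day-3 coagula exist but are largely mobile and short-lived, and that little shows in perfused tissue. The evidence is thin, and turnover may contribute alongside washout, but either way the stained area risks concealing a real relationship with sleep. Omitting heparin would not stop the flush from carrying loose material away.

I would keep the day-3 endpoint and measure coagulation in the living cortex after sleep recording, by two-photon imaging of fluorescent fibrinogen through thinned skull. I would record 15 to 45 minutes per mouse, controls included, and regress bout length changes on moving and stationary coagula scored separately. Before ordering for both cohorts, I would try this on a few animals and then perfuse and stain the same brains, to check how much disappears.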